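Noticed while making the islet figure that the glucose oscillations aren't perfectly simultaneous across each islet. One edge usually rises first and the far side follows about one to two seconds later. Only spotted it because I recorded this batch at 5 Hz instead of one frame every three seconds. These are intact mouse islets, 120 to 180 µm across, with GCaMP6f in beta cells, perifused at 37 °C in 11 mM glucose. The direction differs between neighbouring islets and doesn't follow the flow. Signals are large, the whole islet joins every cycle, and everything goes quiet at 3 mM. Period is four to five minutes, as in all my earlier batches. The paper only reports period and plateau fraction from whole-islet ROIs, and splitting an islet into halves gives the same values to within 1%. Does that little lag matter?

No, it doesn't matter for what you're reporting. You're seeing the normal calcium wave that crosses an islet: one region activates first, and depolarisation spreads through the connexin 36 gap junctions between beta cells. Crossing 120 to 180 µm in one to two seconds works out at roughly 100 µm per second, which is typical for mouse islets. At one frame every three seconds, the whole wave would have fitted within a single frame interval, so it was very likely in your earlier batches too.

The lag is under 1% of a cycle. It leaves the period unchanged and only slightly softens the edges of the whole-islet trace, and your split-islet comparison already shows that the effect on plateau fraction is negligible. Keep the whole-islet ROIs and the earlier data. When pooling batches, just define any smoothing windows in seconds, or average the new recordings in blocks of 15 frames to match.

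Go ahead with the figure. If the lag is visible in it, one sentence in the legend will do: "Calcium rises spread across islets within 1 to 2 s, consistent with wave propagation; period and plateau fraction agreed to within 1% between islet halves."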